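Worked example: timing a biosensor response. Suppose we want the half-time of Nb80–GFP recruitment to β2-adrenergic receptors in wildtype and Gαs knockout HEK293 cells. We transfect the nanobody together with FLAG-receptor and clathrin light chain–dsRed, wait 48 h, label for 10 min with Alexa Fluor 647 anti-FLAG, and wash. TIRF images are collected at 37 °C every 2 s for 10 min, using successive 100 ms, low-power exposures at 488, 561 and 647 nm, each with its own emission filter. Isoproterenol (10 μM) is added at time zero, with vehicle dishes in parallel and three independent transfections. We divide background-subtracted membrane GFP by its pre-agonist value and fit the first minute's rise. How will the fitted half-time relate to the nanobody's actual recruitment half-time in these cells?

Consider what a cell goes through here. After 48 hours of expression, it has a brief antibody incubation and a wash, then sits at 37 °C. An antibody against the extracellular tag should leave the receptors largely inactive and at the surface, with Nb80 free in the cytosol. When saturating isoproterenol arrives, receptors activate and capture nanobody. Phosphorylation, arrestin binding and clustering follow, but substantial internalisation takes minutes, so the first minute mostly samples the surface recruitment you want.

Light could distort that rise, since bleaching would pull down later points and shorten the apparent half-time. However, the fitted window contains only about 30 frames, or 3 seconds of low-power illumination per laser, and nanobody exchanges with a large cytosolic pool outside the evanescent field. Losses would need to reach roughly tens of percent to matter much, whereas a few percent is more plausible. Your vehicle dishes will show any such drift.

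Leakage between channels could also add receptor or clathrin signal to the GFP trace. Sequential excitation and separate filters leave little opportunity for this. Immature dsRed can emit some green light, but a nearly constant contribution changes the fold increase without changing the half-time.

The fitted half-time should therefore closely match the actual recruitment half-time in both wildtype and knockout cells, within the resolution of 2-second sampling. Any effect of Gαs competing for receptors is part of the real recruitment kinetics in those cells, and you can compare the two fits as planned.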